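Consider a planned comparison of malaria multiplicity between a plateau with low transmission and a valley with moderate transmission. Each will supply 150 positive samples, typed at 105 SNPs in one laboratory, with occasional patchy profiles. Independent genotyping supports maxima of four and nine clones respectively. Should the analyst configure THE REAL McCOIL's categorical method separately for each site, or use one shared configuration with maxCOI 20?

The shared configuration applies one numerical limit to populations with different plausible ranges. Identical settings need not produce identical errors. Where true counts crowd the bottom of the permitted range, a stray estimate has a long way to rise and almost nowhere to fall.

The plateau is in that position. In simulated low-transmission data, a generous maxCOI sometimes gives very large values to single-clone samples lacking any heterozygous call, notably those with many missing or minor-allele calls. Why is unresolved. A few such samples would inflate the plateau's mean and could make the sites appear more alike than they are.

The analyst should therefore configure the sites separately under one rule: use the highest multiplicity credibly supported by independent local genotyping. That gives maxCOI 4 for the plateau and 9 for the valley, with M0 inside each limit. Because the caps could themselves shape the contrast, both fits should be repeated with other caps and starts. Homozygous samples that jump indicate artifacts, whereas samples at the limit with heterozygosity supporting more clones justify raising it.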